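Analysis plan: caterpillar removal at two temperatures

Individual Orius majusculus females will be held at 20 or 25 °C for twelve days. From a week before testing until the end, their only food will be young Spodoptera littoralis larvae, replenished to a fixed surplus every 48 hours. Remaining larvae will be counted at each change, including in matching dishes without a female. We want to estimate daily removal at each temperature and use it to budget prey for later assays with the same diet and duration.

Use the ordinary calculation of background-corrected larvae removed divided by days of access. Scaling such a rate by feeding time becomes misleading when rich meals come between prey periods. With Ephestia eggs in every other two-day period, for example, these bugs remove only about a third as many larvae per prey period. Our females have larvae as their sole food, as will those in the later assays, so no adjustment for diet or extra feeding control is called for.

The analysis will proceed as follows.

1. For each dish and interval, we will subtract the larvae remaining from the number offered. We will check that some remained, since an emptied dish gives only a lower limit on demand.

2. We will calculate mean loss in the predator-free dishes separately for each temperature and interval, and confirm that losses with a female are clearly greater.

3. We will subtract the matching background value from each count. The result will be reported as removal, because disappearance does not prove consumption.

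4. For each female, we will sum corrected removal over the intervals she completed alive and divide by the days in those intervals. Deaths will be reported separately.

5. We will give the mean daily rate at each temperature and the difference between them, with confidence intervals. Each female will contribute one value, so that repeated counts are not mistaken for independent replicates.

6. We will estimate future removal as the daily rate multiplied by the number of females and the number of feeding days. The rearing order will also cover background losses and the same surplus per dish.

Because the rate will be measured and applied under the same feeding conditions, we will scale it directly by time.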